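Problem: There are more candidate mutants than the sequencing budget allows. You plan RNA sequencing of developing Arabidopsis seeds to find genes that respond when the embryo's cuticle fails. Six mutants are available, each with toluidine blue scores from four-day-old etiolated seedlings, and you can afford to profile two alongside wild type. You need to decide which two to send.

Most people would pick the two with the bluest seedlings. That risks spending the budget on seeds whose barrier is working. Some mutants only become permeable later, perhaps as rapid growth stretches a fragile cuticle, and expression changes in their seeds would be wrongly credited to embryonic leakage.

Remedy: Choose on the basis of dye uptake by dissected embryos.

1. Label newly opened flowers on every candidate, on wild type and, if available, on a mutant known to have permeable embryos.
2. Set the harvest day by staining wild type at several ages. You need embryos that have filled the seed without drying. Take the most care here, because normal embryos admit dye until about mid torpedo and tighten gradually thereafter, despite looking fully coated at heart stage.
3. Harvest equally old siliques in parallel and inspect the stage of each line. A lagging mutant could otherwise be selected just for being young.
4. Extract embryos with fine forceps under a stereomicroscope. Throw away damaged ones and carry the others in small baskets.
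5. Dip for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, then wash five times in plenty of tap water.
6. Image stained and undyed samples of each genotype. Log the proportion stained and the coverage, keeping malformed embryos in their own category. Score many, as half or more may stay clear even in a defective line.

Decision: Sequence lines whose embryos clearly leak, treating their seedling scores as corroboration. Reserve those that leak only as seedlings for work on later growth. If wild type is broadly blue, correct the staging or dissection before choosing anything.

Cutin assays and electron micrographs cannot make this choice, since both can look normal in leaky mutants. Embryo evidence is mostly visual and limited to few genotypes, so how often seedlings mislead is unknown. Check every line you intend to submit.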